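Does a weak signal mean that your construct lacks something? Users of our yeast display service often assume so. Yet a receptor can display badly because it includes too much, such as its own export signal or a short hydrophobic tail. These probably make it aggregate inside the cell, and removing them can improve display.

Pulldown users meet something related in talin, a self-folding protein with repeated binding domains. It can capture more partner after one such domain is deleted, possibly because others become accessible. In both settings, activity depends on what is suppressing the working parts, as well as on which parts are there.

Consider this typical request to our fly service.

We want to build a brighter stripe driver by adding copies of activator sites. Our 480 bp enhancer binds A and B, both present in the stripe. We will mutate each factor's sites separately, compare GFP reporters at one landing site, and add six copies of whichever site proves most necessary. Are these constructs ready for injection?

We would add one first. This screen treats a dark reporter as missing a source of activity, when it may instead be suppressed by something it still carries. B's sites could be the counterpart of the hydrophobic tail, with the difference that they do no harm while A is bound. Extra A sites might then add nothing, because B is already fully blocked, and you would lose months building the driver.

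Sites that are essential for expression may be countering a repressor, whose own sites can seem inert or faintly activating. Before choosing either set, submit a reporter with both mutated. Measure it alongside the wild type and singles, against a co-stained reference. If it restores the stripe that the A mutant loses, don't count on A for extra drive, although it may also activate. If it stays dark, A remains a reasonable candidate to multiply.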